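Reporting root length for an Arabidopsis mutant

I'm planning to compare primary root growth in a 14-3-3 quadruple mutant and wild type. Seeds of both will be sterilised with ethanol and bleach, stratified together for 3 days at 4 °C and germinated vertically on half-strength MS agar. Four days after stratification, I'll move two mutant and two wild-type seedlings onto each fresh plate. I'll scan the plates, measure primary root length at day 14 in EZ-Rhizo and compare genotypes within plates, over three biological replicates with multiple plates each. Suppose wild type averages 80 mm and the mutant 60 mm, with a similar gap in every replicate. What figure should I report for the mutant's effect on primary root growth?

I first wonder whether the mutant simply starts behind. Ethanol and bleach can injure seeds as well as sterilise them, and stratification may release dormancy unequally. But four-day roots are only roughly 5–10 mm long, so their starting difference cannot supply a 20 mm gap. If wild type started at 8 mm and the mutant at 4 mm, subsequent growth would be 72 and 56 mm, still a 22% reduction. A pure germination delay would need to be roughly two days or more, which would be obvious at transfer and is unlikely after shared stratification.

Next I consider the forceps, brief drying and fresh agar, which can bruise tips or check growth. Both genotypes get the same handling and then share each plate's salts, moisture and light. Occasional injury would add scatter, and I see no reason for it to produce this consistent gap.

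I would report that mutant primary roots were 25% shorter than wild type at day 14, averaging 60 versus 80 mm, with a confidence interval for the 20 mm difference from the within-plate comparisons across replicates. That is a fair measure of reduced primary root growth under these conditions.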